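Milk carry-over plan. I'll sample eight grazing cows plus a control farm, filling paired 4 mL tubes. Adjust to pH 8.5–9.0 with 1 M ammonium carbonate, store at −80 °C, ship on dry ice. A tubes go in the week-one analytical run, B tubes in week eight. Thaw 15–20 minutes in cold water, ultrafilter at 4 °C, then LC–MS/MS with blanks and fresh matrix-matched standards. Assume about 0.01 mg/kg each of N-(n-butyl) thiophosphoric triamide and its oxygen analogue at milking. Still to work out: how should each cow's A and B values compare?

Your instrument responds to intact molecules that pass the ultrafilter and have the right retention time and mass transitions. A lower B value could therefore mean either real loss or weaker recovery and ionisation in week eight. Milk without residues would look like your control farm's, and so would milk in which they had completely decomposed.

That makes storage loss worth sizing up. Both triamides hydrolyse under acidic conditions, and the parent can oxidise to its oxygen analogue. However, you are making the milk mildly alkaline, where they are much more stable, and holding it at −80 °C, where chemical and enzymatic reactions are extremely slow. Losing even a fifth over the extra seven weeks would require a half-life of about five months at that temperature, which is implausibly short. Freezing or carbon dioxide from dry ice could shift the pH somewhat, but filled, capped, buffered tubes limit this. Both tubes also get just one brief, cold thaw, so handling losses should be small and shared.

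Milk salts and lactose pass the filter and can suppress ionisation, while some analyte may stay behind with the fat and protein. These effects should be alike in paired tubes, and fresh matrix-matched standards account for changes in instrument response between runs. A stable interfering peak could mimic good preservation, but it would need to match retention time and ion ratios while being absent from the control milk, which is unlikely.

You should expect each cow's B value to match its A value for both compounds, at about 0.01 mg/kg once you allow for the volume of ammonium carbonate added. As a rough estimate, pairs may differ by 10–20% through ordinary analytical variation, including a small shared offset between runs. I would expect no meaningful storage decline and no appreciable conversion of parent to oxygen analogue.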